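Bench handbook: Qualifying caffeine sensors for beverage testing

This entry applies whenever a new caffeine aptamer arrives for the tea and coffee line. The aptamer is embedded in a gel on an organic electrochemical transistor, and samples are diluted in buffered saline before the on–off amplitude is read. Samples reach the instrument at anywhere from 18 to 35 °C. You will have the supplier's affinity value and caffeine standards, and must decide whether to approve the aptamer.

1. Titrate triplicate gels and nonspecific DNA controls at 18, 21, 25, 30 and 35 °C. One temperature is insufficient, since warming can apparently alter refolding enough to erase or invert the signal.
2. Subtract each temperature's settled blank and record the sign, because polarity may differ.
3. Check flat responses by calorimetry, since binding may continue unseen.
4. Approve aptamers that respond strongly in one direction throughout. Otherwise, thermostat the sensor away from the null. Evidence for this behavior comes from cortisol, so your own measurements must decide for caffeine.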